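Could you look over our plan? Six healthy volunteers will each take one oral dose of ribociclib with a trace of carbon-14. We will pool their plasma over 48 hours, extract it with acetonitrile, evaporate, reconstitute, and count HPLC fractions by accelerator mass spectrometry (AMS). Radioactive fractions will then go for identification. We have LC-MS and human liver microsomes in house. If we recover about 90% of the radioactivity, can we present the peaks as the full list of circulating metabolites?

Not on that basis. An unstable hydroxylated metabolite of ribociclib can be entirely absent from this kind of profile at about 90% recovery, yet detectable by LC-MS in fresh plasma. Recovery follows the carbon-14 whatever molecule carries it, and the missing tenth has room for a whole metabolite. The long preparation is the likeliest culprit, though I couldn't point to a particular step.

1. Before pooling, freeze separate aliquots from each volunteer and leave them untouched. Your best chance of finding the metabolite depends on these tubes.

2. Run the profile, and compare it with the metabolites from microsomes and earlier studies. Follow up every expected one that is absent. Strong peaks for the N-hydroxylated metabolite or the missing metabolite's glucuronide offer no reassurance, since both remain prominent after this preparation.

3. Spike blank plasma with a microsomal incubate containing the metabolite, and split it. Give half a single cold protein precipitation without evaporation, and half your full procedure, with replicates of each.

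4. On the same LC-MS, measure the metabolite and its suspected product, the N-desmethyl compound, relative to parent. Less metabolite after the full procedure shows workup loss. A matching rise in the product points to conversion, as when an N-hydroxymethyl compound sheds formaldehyde. The metabolite might simply stay in the unrecovered material, so don't reduce the N-desmethyl figure without evidence.

5. As your first attempt at finding it in the volunteers, thaw the reserved aliquots and analyze them promptly by LC-MS, using the short preparation if it preserves the metabolite.

6. List anything found only this way as circulating but unquantified. An amount requires a calibrated assay with stability controls.

An absence supports a level below the detection limit only if the compound demonstrably survives storage and preparation and isn't under another peak. Otherwise, write "not detected in processed extracts," and hold the list open until you have examined the fresh aliquots.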